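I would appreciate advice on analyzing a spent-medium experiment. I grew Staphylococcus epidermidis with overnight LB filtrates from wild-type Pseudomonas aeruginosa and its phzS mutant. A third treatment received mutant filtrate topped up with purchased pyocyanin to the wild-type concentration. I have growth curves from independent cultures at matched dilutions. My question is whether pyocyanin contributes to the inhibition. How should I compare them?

Disrupting phzS removes pyocyanin without necessarily leaving its precursor, 5-methylphenazine-1-carboxylic acid, in the medium. That matters when the precursor is your intended treatment, in which case you would make it in E. coli expressing phzA-G, phzM and late-frameshifted phzS. Your mutant only needs to lack pyocyanin, so proceed normally.

Compare areas under the growth curves at each dilution, treating independent cultures as replicates. Weaker inhibition by mutant filtrate, restored by adding pyocyanin, supports a contribution. Findings on precursor accumulation differ among labs, so look for it during your routine LC-MS check of the filtrates.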